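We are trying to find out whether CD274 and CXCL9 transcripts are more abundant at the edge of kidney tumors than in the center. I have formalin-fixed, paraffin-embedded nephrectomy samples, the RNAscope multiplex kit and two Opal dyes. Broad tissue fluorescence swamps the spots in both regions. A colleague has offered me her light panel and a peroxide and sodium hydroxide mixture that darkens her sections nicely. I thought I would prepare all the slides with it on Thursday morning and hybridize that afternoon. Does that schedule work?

Hybridize first, and borrow the panel for later in the run. Exposing sections to that mixture before probing gives poorer staining, most likely because RNA is vulnerable to alkali. Your images could look clean while understating expression in both regions.

Follow the kit unchanged through the AMP3 washes, then pause before any HRP reagent goes on. At this point the probe and amplifier complexes can tolerate bleaching, and your dyes are still safely in their tubes.

Pass the slides through PBS and place them flat in a clear tray on the white panel. Cover them for half an hour with newly prepared 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Remove all traces with sterile deionized water and then wash buffer. Resume with HRP, fluorophore and blocker for each channel.

Experience with this timing is slight, so spend Thursday on a pilot. Stain serial sections for PPIB and dapB, with and without bleaching, and photograph them identically. Background should dim, PPIB counts should hold and dapB should stay negative. Fewer PPIB spots would call for a briefer bleach.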